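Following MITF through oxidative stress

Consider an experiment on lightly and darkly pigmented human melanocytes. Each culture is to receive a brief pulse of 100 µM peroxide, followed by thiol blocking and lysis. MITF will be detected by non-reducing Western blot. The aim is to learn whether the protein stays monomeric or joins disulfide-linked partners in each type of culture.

Reduce the protein after it has been separated. Incubate the excised lane in 500 mM DTT at 65 °C for 15 minutes, place it across a fresh gel, run with reducing buffer and blot. Monomer occupies the diagonal, while MITF freed from complexes drops below. This order matters because peroxide nearly abolishes the ordinary monomer band even though most MITF detected this way migrated near monomer size. Reducing the lysate restores the band but destroys that size information. Since recovery of large complexes may be incomplete, list the species in each culture without assigning shares of total MITF.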